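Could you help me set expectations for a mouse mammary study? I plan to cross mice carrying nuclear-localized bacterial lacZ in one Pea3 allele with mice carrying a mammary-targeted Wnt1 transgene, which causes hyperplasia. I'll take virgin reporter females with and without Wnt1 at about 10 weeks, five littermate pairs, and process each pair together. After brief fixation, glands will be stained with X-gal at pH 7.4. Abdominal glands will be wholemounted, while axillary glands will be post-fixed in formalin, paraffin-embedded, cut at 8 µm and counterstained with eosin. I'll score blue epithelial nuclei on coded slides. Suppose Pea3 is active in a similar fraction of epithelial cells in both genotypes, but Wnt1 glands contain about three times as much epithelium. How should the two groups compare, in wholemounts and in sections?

I start with the arithmetic: the same positive fraction in three times as much epithelium means roughly three times as many blue nuclei per gland, assuming similar cell density. What I need to decide is whether staining would distort that.

My first concern is penetration, because X-gal enters the intact gland before sectioning, and hyperplastic tissue is denser. To erase a threefold difference, about two thirds of the positive Wnt1 cells would have to go unstained. That could happen inside a solid tumour, but at ten weeks I expect mostly extra branches and small alveolar clusters in a thin fat pad. With well-spread glands, some deep fading seems possible, but a loss that large is unlikely. Blue edges around consistently pale centres would reveal it in sections.

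Could endogenous galactosidase add colour to the hyperplastic glands? The lysosomal enzyme favours acidic conditions and gives cytoplasmic staining, so pH 7.4 and scoring only nuclear signal should make its contribution small. The blue product also survives routine paraffin processing well enough for counting.

Then I think about the denominator. Eosin shows the epithelium and contrasts well with blue, but it doesn't pick out negative nuclei clearly. That is adequate for counts per epithelial area, although for a true percentage I would counterstain adjacent sections with nuclear fast red.

So I expect Wnt1 wholemounts to look distinctly bluer, with a denser, more branched stained tree. Sections should contain roughly three times as many blue nuclei per comparable area of whole gland, but a similar percentage of positive epithelial nuclei, and broadly similar counts per epithelial area. The extra blue would reflect extra epithelium and would not, by itself, show that Wnt1 increases Pea3 expression per cell.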